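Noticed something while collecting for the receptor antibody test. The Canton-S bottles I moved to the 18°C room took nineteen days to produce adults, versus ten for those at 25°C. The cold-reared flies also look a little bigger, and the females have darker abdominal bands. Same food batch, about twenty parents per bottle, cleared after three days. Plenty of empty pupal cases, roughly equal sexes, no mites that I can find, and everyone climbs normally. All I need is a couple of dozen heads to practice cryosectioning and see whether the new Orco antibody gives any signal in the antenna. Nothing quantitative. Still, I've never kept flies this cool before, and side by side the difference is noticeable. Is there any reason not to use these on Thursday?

No, go ahead and use them. Nineteen days is normal at 18°C, and cool rearing makes flies larger and darker, especially the female abdomen. They will still express plenty of Orco.

For Thursday:

1. Get the antennae fully coated in OCT without bubbles, since trapped air makes sections tear.
2. Cut at about 12 to 14 µm and around -20°C, collecting on charged slides. Fix promptly, about 10 minutes in 4% paraformaldehyde for fresh-frozen heads.
3. Include a slide without primary antibody, because cuticle autofluoresces.
4. Look in the third antennal segment for signal in many neuronal cell bodies and their dendrites within the sensilla.

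Embedding five or six heads per block, all facing the same way, improves your odds of catching good antennal sections.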